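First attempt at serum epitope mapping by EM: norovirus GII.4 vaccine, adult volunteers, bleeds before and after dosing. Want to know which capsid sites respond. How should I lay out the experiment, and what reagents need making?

Make vaccine-matched P-domain dimers in E. coli for imaging, matching VLPs for serology, and a couple of control Fabs with known epitopes. Dimers avoid the icosahedral averaging that blurs sparse, mixed Fabs on VLPs, but miss shell and some assembly-dependent sites. Also make dimers of an older GII.4 variant your volunteers probably met, since recalled Fabs may stay bound only to that during purification.

Screen paired bleeds by ELISA and HBGA blockade, then pilot three strong responders. Digest IgG from 0.5 to 1 mL serum, incubate about 0.5 mg Fab with 15 µg of each dimer separately overnight, run Superdex 200, and stain immediately. Always compare with baseline on each variant, since most adults have prior exposure. The older variant's value is uncertain for norovirus, so keep it only if it adds boosted sites.

The dimer is only about 70 kDa and hard to orient in stain, so test your control Fabs first and expect to need cryo-EM to separate neighboring sites. If orientation fails, use VLPs with symmetry expansion and focused classification, or monoclonal competition ELISA.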